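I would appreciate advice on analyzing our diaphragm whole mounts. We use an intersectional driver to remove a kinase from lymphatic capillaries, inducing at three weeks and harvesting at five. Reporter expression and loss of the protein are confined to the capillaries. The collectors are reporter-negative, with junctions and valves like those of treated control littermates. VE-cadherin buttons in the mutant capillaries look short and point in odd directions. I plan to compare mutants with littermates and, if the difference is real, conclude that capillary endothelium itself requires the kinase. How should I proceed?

Your comparison suits that conclusion. I would hesitate if the deletion had also wrecked the collectors, since capillaries draining into damaged vessels can lose their button organization whatever their own genotype. Your collectors are untargeted and structurally normal, so that explanation does not apply, and you can analyze the tissue you have.

Start by having a colleague code the slides. Choose the same surface and region of the diaphragm in every animal, and locate capillaries by following vessels to their blind ends. Pick fields in a general lymphatic marker channel before viewing VE-cadherin, so that striking junctions do not steer your sampling.

Collect stacks at identical settings, with enough resolution to separate adjacent buttons. Avoid saturation and apply one segmentation rule throughout, because apparent button length is sensitive to brightness and threshold.

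Then measure each button's length, its spacing from its neighbor, and its orientation relative to the cell border. Let the littermates define the normal range for each. Healthy capillaries have interrupted junctions, so a simple count of breaks would tell you little. Since your buttons seem to point in many directions, examine the spread of angles as well as their average.

Reduce the measurements to one summary per mouse for each feature, such as median length, median spacing and the fraction of angles outside the control range. Plot every animal, and estimate the genotype difference with its confidence interval, allowing for litter if you used several.

In the figure, include an overview showing where the reporter stops, along with one of your collector images from each genotype. Describe the mutant pattern as you measure it, and reserve the word zipper for junctions that are actually continuous.

If the mutants differ consistently, you can state that lymphatic capillary endothelium requires the kinase for normal buttons in the diaphragm at this age. Capillary-restricted deletion with healthy collectors is the design that supports such a statement.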